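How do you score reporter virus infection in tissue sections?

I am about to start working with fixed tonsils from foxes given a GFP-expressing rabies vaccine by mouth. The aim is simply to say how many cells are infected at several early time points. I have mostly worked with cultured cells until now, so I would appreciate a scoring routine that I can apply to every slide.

The natural first move is to threshold GFP and count whatever lights up, on the assumption that reporter and viral antigen go together. In fixed fox tonsil they partly separate. With SAD L16 GFP read by its own fluorescence, some cells have strong nucleoprotein (N) staining and no detectable green. N also looks increasingly dominant on days 2 and 3, so you could undercount the later samples. The support for this is qualitative microscopy, and a different construct, dose or anti-GFP stain may behave differently. The following routine lets you check your own material.

1. Label N with an antibody on early, late and uninfected sections.
2. Photograph them all under the same conditions, and use the uninfected ones to define a positive signal.
3. Above all, pick your candidate cells by N, whether or not they are green. Checking N only inside green cells would never reveal the ones you missed.
4. Give each candidate a separate GFP score, as provisional evidence that viral genes are being expressed. Make sure you can clearly distinguish double-positive from N-only cells, because the pairing depends on that.
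5. Graph the density of both classes by day, together with the share of N-positive cells that lack GFP.
6. If that share is substantial or climbing, add cell-type markers and examine the cells' structure.

Don't assume the N total is automatically the better number, because that hasn't been shown. Perhaps N lingers in inclusion bodies while soluble GFP disappears. Or perhaps the N-only objects are dead remnants or phagocytes that swallowed antigen, in which case including them all would overstate ongoing infection. Keeping both scores covers either possibility.

When N-only cells are consistently rare, count by GFP. When they aren't, score by N for intact epithelial cells with inclusions, and put phagocytes and debris in a separate column.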